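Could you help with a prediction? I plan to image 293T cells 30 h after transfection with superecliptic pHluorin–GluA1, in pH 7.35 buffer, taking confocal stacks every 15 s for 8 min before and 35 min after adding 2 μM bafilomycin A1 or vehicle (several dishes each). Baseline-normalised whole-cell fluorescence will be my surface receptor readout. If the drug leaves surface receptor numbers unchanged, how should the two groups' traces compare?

Superecliptic pHluorin reports the pH around the tag. Whole-cell fluorescence approximates surface receptor number only while the internal contribution stays small or constant. At baseline, receptors on the surface and in the near-neutral endoplasmic reticulum are bright, whereas those in endosomes and the trans-Golgi network are largely quenched.

Bafilomycin inhibits the proton pump that keeps those compartments acidic. At 2 µM, their pH should rise over minutes to tens of minutes, well within the recording, and the hidden receptors will brighten. The size of this effect depends on the acidic pool. Moving from pH 6 to about 7 increases fluorescence severalfold, so a hidden pool only a fifth as large as the visible one would add roughly 10 to 15%. After 30 hours of overexpression, a pool of that size or larger is plausible. Bleaching should affect both groups similarly and would not remove the difference.

The traces should therefore overlap during baseline and then separate. Vehicle should stay near 1 or drift slightly down, while bafilomycin should climb gradually above it, by very roughly ten to several tens of percent, probably with brightening internal puncta. This will happen with no change in surface receptors, so it cannot be read as increased delivery. Surface abundance should instead be measured as the signal immediately quenched by a brief pH 5.5 MES wash before and after treatment, or by antibody labelling of unpermeabilised cells.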